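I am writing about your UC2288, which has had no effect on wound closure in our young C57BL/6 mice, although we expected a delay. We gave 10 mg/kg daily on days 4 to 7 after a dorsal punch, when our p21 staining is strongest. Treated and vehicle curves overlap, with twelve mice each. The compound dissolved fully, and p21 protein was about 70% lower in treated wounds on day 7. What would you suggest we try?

I would dose earlier. A 70% fall in p21 suggests the compound is reaching the wound, but day 4 is probably too late. Skin stores p21 mRNA, so edge cells make the protein within hours of injury and seem to help closure most in the first days, before your staining peaks. This timing may not hold in every model, so test it in yours.

Keep your dose, route and formulation, and compare dosing on days 0 to 2 with your current schedule, each with matched vehicle. Give the first dose a few hours before wounding to catch the initial rise. Confirm knockdown by staining the wound edge in a few extra mice at 6 and 24 hours, and photograph daily for blinded scoring. Normalize area to day 0 and make days 1 to 3 your main comparison, since an early delay can disappear later.

The next possibility is that contraction, which dominates closure in mice, is hiding an epithelial effect. You can check this now by measuring epithelial gap and tongue length on central sections from your day 7 wounds. If these differ, use silicone splints next time and collect tissue on days 3 and 5.

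Finally, the remaining p21 may be sufficient, so check whether edge keratinocytes or fibroblasts still stain strongly. If they do, or early dosing fails, try local Cdkn1a siRNA or knockout mice before raising the dose and risking off-target effects. If that is also negative, p21 probably isn't limiting closure in your model. A delay isn't guaranteed, as lowering p21 can improve healing in some settings, including aged mice.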